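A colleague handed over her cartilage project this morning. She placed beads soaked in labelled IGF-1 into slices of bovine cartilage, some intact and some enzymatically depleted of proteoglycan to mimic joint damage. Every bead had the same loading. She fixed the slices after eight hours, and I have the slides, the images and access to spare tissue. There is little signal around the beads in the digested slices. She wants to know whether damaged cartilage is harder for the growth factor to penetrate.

I know that the beads were equal when they went in, but I do not know that they stayed equal. Digested cartilage might draw protein out faster or leave it less stable. In that case, a dim eight-hour image could follow excellent early penetration, and simply masking the beads would lead me to the wrong answer.

My first job is therefore to read a thin band just inside the surface of every bead. If it is saturated, I will reimage all groups at the same shorter exposure.

Next I need earlier samples. I will run intact and digested slices together, with blank beads too, and fix at one, two, four and eight hours. Those times are guesses. The evidence for unequal depletion comes from a different protein in embryonic brain, so cartilage needs its own check.

For the tissue, I will use 10 µm rings out to about 200 µm. Both bead and ring values get their corresponding blank subtracted, and both are scaled to the mean innermost ring of the one-hour intact slices.

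Each profile then gives me an area and a decay fit. Residuals will decide between an exponential and log I = a + b log d, with intensity I and distance d from the bead edge in micrometres. In the latter, b describes decay and a estimates log intensity at 1 µm.

The deciding analysis is a two-way ANOVA of bead signal by digestion and time, with confidence intervals. Intercepts are only a cross-check, since they come from the tissue. Wherever the beads match, I can assign area and slope differences to the cartilage. Once they separate, I will report depletion and rely on the preceding matched times. I will mention steady state only if a group's successive profiles coincide.

I won't divide by final bead brightness, because it misses what was delivered earlier. If depleted eight-hour samples are all I end up with, I will tell her that supply and penetration cannot be disentangled.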